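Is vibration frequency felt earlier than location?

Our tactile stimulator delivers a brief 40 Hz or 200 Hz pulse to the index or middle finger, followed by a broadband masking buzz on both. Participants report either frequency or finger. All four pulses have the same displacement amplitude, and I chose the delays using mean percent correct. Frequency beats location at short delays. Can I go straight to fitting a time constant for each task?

First find out whether all four pulses are equally detectable under that buzz. Skin sensitivity depends on frequency, so equal amplitude guarantees little. If 40 Hz pulses go unfelt more often, "I felt only the buzz" becomes evidence for "low", while giving no hint about the finger.

Interleave the pulses with an equal number of mask-only trials, across delays covering chance to ceiling, and ask whether a pulse occurred. For each person, pulse and delay, take d′ = z(hit rate) − z(false-alarm rate). Adjust the four amplitudes separately until mid-range detection agrees, retest, and use those amplitudes in both tasks.

Then fit each person's accuracy as s + (1 − s)g, where s = 1 − exp(−(delay/α)^β), β is common, and g is the task's probability of guessing that pulse's correct answer. Give blanks their own curve. Compare one α per pulse against one per task using AICc. If the pulse model wins, the gap need not imply different processing.

The limited support comes from vision, so retain a detection block. U-shaped masking would need another curve.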